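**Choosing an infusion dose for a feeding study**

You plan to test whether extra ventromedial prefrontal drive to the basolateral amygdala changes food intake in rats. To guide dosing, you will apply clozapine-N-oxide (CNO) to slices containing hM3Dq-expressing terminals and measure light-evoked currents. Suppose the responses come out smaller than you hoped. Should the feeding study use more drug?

**Possible cause:** The receptor may be working against your aim. At this synapse in slices, terminal hM3Dq can cut evoked currents by roughly a third, probably by lowering glutamate release. Other labs' findings are mixed, so determine the direction in your hands before choosing any dose.

**Test:** Interleave hM3Dq slices with channelrhodopsin-only slices, using the same timing throughout. Obtain five minutes of stable, submaximal responses, add 10 μM CNO, and take the mean of the last five minutes. Express the effect as 100 × (CNO − baseline)/baseline. You have activation only when the hM3Dq slices alone show a gain. When controls shift as well, repeat with vehicle to tell rundown from off-target effects.

**Action:** A receptor-specific gain justifies moving on to dose finding, with confirmation in vivo. Without one, more drug has no demonstrated activation to build on. In that case, set the infusion study aside and try optogenetic stimulation of the terminals, validating it and allowing for collateral recruitment before you measure feeding.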